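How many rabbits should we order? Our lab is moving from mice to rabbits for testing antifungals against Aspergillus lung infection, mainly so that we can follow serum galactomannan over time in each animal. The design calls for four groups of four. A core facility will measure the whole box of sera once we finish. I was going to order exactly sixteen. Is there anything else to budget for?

Best answer: Budget for two early assay runs and possible replacements. A healthy rabbit can have a strongly positive galactomannan index that never comes down. Under treatment it looks like a drug failure, and you cannot dependably subtract a background that may nearly saturate the assay. Merely collecting baseline serum won't save your group sizes. You need the result while you can still swap the animal.

Send the first set during acclimatization, ahead of any catheter surgery. Decide your cutoff in advance, beginning with the clinical 0.5 and checking that it suits your uninfected stock. Draw fresh blood from positives and replace any that stay positive.

Send the second set within a day before inoculation, and hold randomization until the core reports back. If positives turn up, test feed, bedding, fluids, and antibiotics, although the cause is not established. Everything collected later can go in your final blinded box.

Expect to screen 16/(1 − p) rabbits if a fraction p fail. Supposing a third failed, you would need about 24 on average. Data on the rate are sparse and yours could be zero, so test a first batch before buying many extras.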